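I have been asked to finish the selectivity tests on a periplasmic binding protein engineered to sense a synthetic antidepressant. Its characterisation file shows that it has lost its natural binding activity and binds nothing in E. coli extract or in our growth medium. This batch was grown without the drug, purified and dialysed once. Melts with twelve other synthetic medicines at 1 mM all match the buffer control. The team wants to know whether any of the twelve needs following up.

Can I take these negatives at face value? I would hesitate with a natural receptor for an amino acid or sugar. Those can keep a host metabolite through purification and appear unresponsive until they have been dialysed about four times and retested on the same compounds.

That requires something in the culture that can fill the pocket, however. This protein binds nothing in the host or medium, and it never met the drug during production. There is no source of bound ligand, so extra dialysis or refolding would only cost time and material.

I will finish in the ordinary way. I will check that the curves show cooperative transitions and run a confirming plate with 30 µM protein, including the target drug as a positive control and matching the solvent in every well. Anything shifting by about 2 °C or more goes to calorimetry. If the control responds and the twelve stay flat, I will report no detectable stabilisation at 1 mM and no candidates for follow-up, noting that melts can miss weak binding.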